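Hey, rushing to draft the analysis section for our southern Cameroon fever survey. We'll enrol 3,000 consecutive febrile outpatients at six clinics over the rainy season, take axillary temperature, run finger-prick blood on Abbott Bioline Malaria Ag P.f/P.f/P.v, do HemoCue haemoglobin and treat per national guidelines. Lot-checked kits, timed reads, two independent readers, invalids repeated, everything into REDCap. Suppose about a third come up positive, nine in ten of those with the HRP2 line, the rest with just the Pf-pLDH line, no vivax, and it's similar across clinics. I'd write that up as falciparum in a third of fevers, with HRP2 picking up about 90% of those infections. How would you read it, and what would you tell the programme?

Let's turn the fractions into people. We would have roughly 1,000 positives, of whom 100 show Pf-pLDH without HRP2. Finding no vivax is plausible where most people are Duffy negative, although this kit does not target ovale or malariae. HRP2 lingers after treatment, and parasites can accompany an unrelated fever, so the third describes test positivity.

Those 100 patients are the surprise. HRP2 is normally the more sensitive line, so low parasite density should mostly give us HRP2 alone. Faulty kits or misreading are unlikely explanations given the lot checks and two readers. Antigen excess rarely erases a line completely, while pfhrp2/3 deletions could. But both explanations assume falciparum, and what evidence do we have for that? We have one antibody against an enzyme that is similar across malaria species. Our 100 people are only about 3% of those enrolled, a plausible frequency for malariae and ovale in this region. Both lack HRP2, so any cross-reaction would produce exactly this pattern, however good the lots and readers. Whether this kit cross-reacts seems to vary between settings, so we must check it in ours.

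We should code Pf-pLDH alone as malaria of unresolved species and keep it outside the falciparum total. That gives a third malaria positive and about 30% falciparum positive, with no claim that HRP2 detects 90%. We should also save pretreatment dried blood spots for four-species PCR, reserving deletion typing for confirmed falciparum. The programme should hear that these patients need prompt treatment covering falciparum, that any with ovale need assessment for relapse prevention, and that the pattern alone does not justify changing tests.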